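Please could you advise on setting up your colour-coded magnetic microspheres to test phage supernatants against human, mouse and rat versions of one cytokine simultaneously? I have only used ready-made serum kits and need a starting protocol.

Couple each species' cytokine to a different bead region, pool the beads and detect bound phage with anti-M13. Add a BSA region and, if the cytokines are tagged, an unrelated protein with the same tag.

For carboxylated beads, activate with EDC and sulfo-NHS, about 5 mg/mL each, for 20 minutes at pH 6.2. Wash into 50 mM MES at pH 5 to 6, add about 5 µg of cytokine per million beads and rotate for two hours in the dark. Wash and block in PBS with 1% BSA. Buy carrier-free cytokines without Tris or glycine, since carrier protein and amines compete for coupling.

Mix 2,000 beads per region in 50 µL with 50 µL of cleared supernatant, initially diluted 1:5 and 1:50 in PBS with 1% BSA and 0.05% Tween-20. Shake for an hour and wash three times on the magnet. Add 50 µL of PE-labelled anti-M13 at 2 µg/mL for 30 minutes, wash twice and read at least 50 beads per region.

Include irrelevant phage and medium alone, and provisionally call hits at five times background. Verify each region with an antibody to that cytokine, since poor coupling can mimic species selectivity. If coupling destroys binding, use biotinylated cytokines on avidin beads.

If background rises with phage titre, try adding anti-M13 (anti-pVIII, 1 µg/mL) straight to the bead/phage mix and washing only afterwards, since free phage probably absorb excess antibody. This may not help on these beads, so check with an irrelevant phage dilution series and a known binder.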